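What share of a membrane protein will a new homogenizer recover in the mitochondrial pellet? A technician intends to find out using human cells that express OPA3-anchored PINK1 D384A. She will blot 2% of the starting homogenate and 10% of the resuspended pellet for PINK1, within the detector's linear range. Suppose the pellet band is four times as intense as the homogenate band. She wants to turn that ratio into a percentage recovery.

A PINK1 band arises from antibody binding, so its background-subtracted intensity is I = k × f × N. Here N is the amount of protein in the sample, f is the fraction loaded, and k is the detection factor.

Signaling depends on a further quantity, the activity per molecule, which this equation does not contain. That omission matters when an anchored kinase is supposed to signal. OPA3–PINK1 is abundant yet inactive in Flp-In T-REx HEK293 cells, and because results differ between labs, signaling experiments call for a phospho-ubiquitin comparison with wild type.

This construct, however, carries D384A, which already inactivates the kinase. There is no activity for the anchor to impair by any mechanism, and recovery depends only on N.

Rearranging gives N = I / (k × f). Both samples share a blot, so k cancels:

Recovery = (pellet intensity / homogenate intensity) × (homogenate fraction loaded / pellet fraction loaded).

The supposed bands give 4 × (0.02 / 0.10) = 0.80. She should use the intensities as planned and, for that ratio, report 80% recovery.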